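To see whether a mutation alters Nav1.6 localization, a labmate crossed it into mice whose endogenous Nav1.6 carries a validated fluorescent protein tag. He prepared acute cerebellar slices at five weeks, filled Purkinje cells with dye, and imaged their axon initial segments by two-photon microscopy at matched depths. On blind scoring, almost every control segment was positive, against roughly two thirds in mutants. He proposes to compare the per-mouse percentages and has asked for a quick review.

A segment scored as negative is informative only if channel present there would have been seen. In immunostained cerebellum that condition can fail, because paraformaldehyde may mask the epitope or the antibody may be weak. An apparent mutant deficit then needs restaining with glyoxal and a better antibody before it supports any reduction.

These images, however, come from a genetically encoded tag in living slices. No fixative or antibody was involved, so that source of false negatives is absent. The nearly complete labeling in controls shows that imaging sensitivity is good. The dye also connects each axon to its Purkinje soma, making a Kv1.2 pinceau landmark unnecessary.

He should go ahead as proposed. For each mouse, he should divide positive segments by all dye-traced segments examined, multiply by 100, and compare genotypes with the mouse as the unit. If the statistics support the difference, he can report that fewer mutant segments have detectable tagged Nav1.6. Any statement about sodium current would need recordings.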